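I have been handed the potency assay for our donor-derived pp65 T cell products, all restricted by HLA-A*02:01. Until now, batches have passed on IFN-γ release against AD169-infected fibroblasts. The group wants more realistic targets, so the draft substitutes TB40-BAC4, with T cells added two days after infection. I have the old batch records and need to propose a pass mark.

I should set no pass mark before piloting these targets, because good batches could read at background. AD169's heavy pp65 load probably masks suppression by US11, which TB40-BAC4 retains, so I cannot scale down our records. Neither its missing US2, US3 and US6 nor IFN-γ pretreatment guarantees recognition. I will assay undiluted supernatants alongside uninfected, peptide-loaded and AD169 controls. Labs disagree, and engineered T cells present from infection can respond, so I will vary timing, dose and effectors separately using one stock.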